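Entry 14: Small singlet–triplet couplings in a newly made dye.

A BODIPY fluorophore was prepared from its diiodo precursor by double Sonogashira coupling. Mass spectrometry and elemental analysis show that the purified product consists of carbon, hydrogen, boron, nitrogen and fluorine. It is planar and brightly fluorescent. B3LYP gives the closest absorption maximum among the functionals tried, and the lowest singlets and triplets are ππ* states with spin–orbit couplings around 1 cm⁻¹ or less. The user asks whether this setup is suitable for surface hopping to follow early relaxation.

Diagnosis: These couplings are normal, and an ordinary benchmark of the low states is appropriate.

Such a benchmark becomes misleading when iodine is bonded directly to a planar π system. Excitations from iodine's in-plane lone pairs then supply strong spin–orbit coupling from far above S1. Because they have charge-transfer character, B3LYP places them much too low, and both the benchmark and the dynamics must be extended to them and to the C–I σ* states.

This product contains no iodine. The synthesis replaced both atoms, so neither kind of state exists, and weak coupling is consistent with the bright fluorescence.

Action: Continue with the standard preparation.

1. Optimize the ground state and confirm that it has no imaginary frequencies.
2. Calculate the bright singlets and nearby triplets with a few functionals and a reference such as ADC(2), all in the same basis. Apply the Tamm–Dancoff approximation if the production runs will use it.
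3. Inspect the orbitals so that you compare corresponding states, since root numbers can change between methods.
4. Choose the functional that best reproduces their energies and ordering, together with the measured absorption. If that is still B3LYP, keep it.
5. Include the states accessible at your excitation energy, with a small margin for motion of the nuclei.
6. Verify that agreement holds on the way to the S1 minimum.
7. Sample initial conditions, run a few trajectories to check energy conservation, and launch the full set.

Expected outcome: Little or no triplet population should appear within a few picoseconds. That is reasonable for this fluorophore and gives no cause to add many high roots or sacrifice a good S1 energy for more exact exchange. Revisit the choice if you later simulate the iodinated precursor.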